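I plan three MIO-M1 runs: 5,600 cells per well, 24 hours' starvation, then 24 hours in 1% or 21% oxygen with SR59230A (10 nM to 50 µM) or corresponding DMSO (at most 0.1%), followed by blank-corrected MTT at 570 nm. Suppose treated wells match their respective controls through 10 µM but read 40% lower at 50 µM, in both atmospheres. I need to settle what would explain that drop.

The signal begins with cells that remain attached, take up MTT and reduce it to formazan, which must then be retained, dissolved and read. A 40% loss could arise at any of these steps.

DMSO could alter growth at the outset, particularly under hypoxia. However, 0.1% is usually well tolerated, and each dose is compared with its corresponding vehicle in the same atmosphere. Any effect of the solvent alone is already in the denominator.

The drug could instead reduce cell number or dye reduction per cell. SR59230A blocks β-adrenoceptors at roughly nanomolar to submicromolar concentrations, so blockade should be nearly complete at 10 µM, where nothing happens. It is also a lipophilic amine, a type of compound that accumulates in membranes and lysosomes and can disturb them, along with mitochondria, at tens of micromolar. Little serum means little protein to bind it. Injured cells may die, reduce less MTT, or detach and be discarded with the medium. Starved cells probably divide too slowly for growth arrest alone to produce the drop, since controls would have to grow about 1.7-fold in a day.

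At the final steps, formazan could be aspirated or left undissolved, but neither should single out one dose unless the drug had already changed the cells. The drug should absorb negligibly at 570 nm, and precipitate would tend to raise the reading.

The likeliest explanation is therefore off-target cytotoxicity or metabolic injury at 50 µM, independent of oxygen. It is not evidence that β3 signaling sustains proliferation. Receptor experiments should stay at or below 10 µM, preferably well below for selectivity. Inspecting wells before medium removal, with a cell count and a live/dead stain, would distinguish lost cells from surviving cells that make less formazan.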